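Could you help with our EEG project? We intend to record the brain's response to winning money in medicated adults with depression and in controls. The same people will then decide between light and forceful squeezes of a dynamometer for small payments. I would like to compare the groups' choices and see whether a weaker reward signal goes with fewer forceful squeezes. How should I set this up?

Start by counting who chooses force on every trial. In some grip samples, such people are about three times as common in depression, inflating the group's apparent willingness at low pay. They could also sway your EEG correlation, since they all score the maximum whatever their signal.

Not every lab sees this, so compute your group differences and correlations with and without them. Hold any high-pay deficit seen only after removal as tentative, because dropping top scorers can create one. Keep the full sample if they are scarce, balanced and change little, and otherwise present both versions.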